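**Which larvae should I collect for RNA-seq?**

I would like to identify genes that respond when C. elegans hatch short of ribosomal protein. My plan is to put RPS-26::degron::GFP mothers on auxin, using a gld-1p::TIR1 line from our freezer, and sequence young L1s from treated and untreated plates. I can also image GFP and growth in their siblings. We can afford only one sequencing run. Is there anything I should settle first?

Settle whether your larvae will be depleted at all. With a gld-1p::TIR1 line, hatchling RPS-26 is unchanged even when mothers grow on 1 mM auxin, so you could pay to sequence two groups with equal protein. With sun-1p::TIR1, it falls and early growth slows.

Put well-fed sun-1p mothers, kept at 25°C, on 250 µM IAA for 24 hours starting at L4. Hatch embryos without auxin. Look for roughly a tenth less GFP per pixel at hatching than in untreated same-strain controls, and harvest early, since levels largely rebound during L1.

Why the difference? Perhaps gld-1p acts in the distal germline while sun-1p continues into the early embryo. Or that particular line may make too little TIR1. Neither is established, and other insertions might work. If your line leaves hatchlings normal, imaging the mothers' distal germlines offers a clue. Strong loss there points to place or timing, no loss suggests weak TIR1, and a slight dip fits both.

The advice is the same under either explanation. Start with sun-1p, and submit only batches whose siblings show the drop.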